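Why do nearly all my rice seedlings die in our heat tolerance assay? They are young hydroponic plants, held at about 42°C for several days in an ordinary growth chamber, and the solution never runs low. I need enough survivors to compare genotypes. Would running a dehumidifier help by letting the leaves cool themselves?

It would probably kill more of them. Roots can take up water only so fast, and during days of severe heat, shoots can dry out fatally above a full reservoir. Near-saturated air tends to improve survival here, even though it limits cooling.

Run every genotype at about 65% and near 100% relative humidity, at the same temperature, with replenished solution. Try three and four days first to avoid all-or-nothing outcomes. Then use about 50 seedlings per group in three independent runs, counting survivors after roughly ten days of recovery.

Keep both humidities, because the contrast tells you what you are measuring. A genotype difference that narrows in moist air implicates water loss, and whatever persists suggests another kind of protection.

Support for this comes from just one cultivar and its mutant, so check leaf water content and leaf and solution temperatures yourself. If the drier group is no hotter but dehydrates and dies more, drying is the likely cause. Short heat shocks and flowering plants may respond differently.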